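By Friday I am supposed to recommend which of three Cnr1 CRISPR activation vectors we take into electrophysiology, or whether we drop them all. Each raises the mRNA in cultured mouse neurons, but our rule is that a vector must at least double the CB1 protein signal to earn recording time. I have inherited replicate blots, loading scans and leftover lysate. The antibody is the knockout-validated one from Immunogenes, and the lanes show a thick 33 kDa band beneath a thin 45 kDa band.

I could reject three working vectors by scoring the thick band or the sum. Activation typically lifts the 45 kDa band two- to fivefold and leaves the 33 kDa band almost unchanged. Knockout validation cannot tell me which one responds.

I will commit now to applying our threshold at 45 kDa, dividing that band's linear-range, loading-corrected signal by its own control mean. The 33 kDa ratios will go alongside. Since other groups get mixed results, I will confirm the responsive band in fresh cultures before we book recordings.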